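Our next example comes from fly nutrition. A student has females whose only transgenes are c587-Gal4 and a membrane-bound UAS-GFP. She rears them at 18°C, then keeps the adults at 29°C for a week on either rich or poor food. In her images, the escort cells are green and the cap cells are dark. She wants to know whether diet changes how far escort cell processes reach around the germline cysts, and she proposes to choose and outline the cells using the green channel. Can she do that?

Yes, she can. Some of you are hesitating because you remember what happens when c587 drives RNAi. There, dark cap cells can lose the target protein, probably because a little Gal4 makes enough hairpin to silence a gene without making enough GFP to see. In that experiment, the green pattern would underestimate which cells you had altered.

Now look at her genotype. She has a driver and a membrane label, with no hairpin. Gal4 is simply making cells visible, and a trace of it in a cap cell silences nothing. Her treatment is food, which the whole animal receives.

So she should proceed as planned. She takes confocal stacks with the same settings for both diets, and picks out escort cells by position and shape, leaving aside the green follicle progenitors farther back. She traces the processes with the diet labels hidden, and compares the groups using flies as her replicates. She needs the marker to show her escort cell membranes, and it does that well.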